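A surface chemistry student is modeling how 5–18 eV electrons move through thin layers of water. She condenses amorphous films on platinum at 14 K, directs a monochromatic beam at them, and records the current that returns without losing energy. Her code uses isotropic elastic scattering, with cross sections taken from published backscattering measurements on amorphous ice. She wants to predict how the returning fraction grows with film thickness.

Ice elastic values cause trouble when they are carried into room-temperature liquid water. There they randomize direction too slowly and exaggerate thermalization distances, especially below 20 eV, so liquid-derived mean free paths and angular distributions are preferable. This sample, however, is amorphous ice, and its signal is the kind from which the table was extracted. She can keep her cross sections and proceed as usual.

The calculation follows from how the signal arises.

1. A wide, uniform film varies only with depth z. Divide the electrons that have lost no energy into an inward stream I and an outward stream J.
2. Any inelastic event removes an electron from these streams. The rate per unit depth is a = nσ_inel, where n is the film's molecular number density.
3. An isotropic elastic collision sends half the electrons into the opposite stream, giving a reversal rate b = nσ_el/2. Keep the source table's convention for averaging over oblique paths.
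4. Balancing gains and losses gives dI/dz = −(a + b)I + bJ and dJ/dz = (a + b)J − bI.
5. For a film of thickness L on an absorbing substrate, set J(L) = 0 and define κ = √[a(a + 2b)]. The returning fraction is R = b sinh(κL)/[κ cosh(κL) + (a + b)sinh(κL)].
6. Check the limits. R approaches bL for thin films and levels off at b/(κ + a + b) for thick ones.
7. Include reflection at the platinum and vacuum boundaries as the source analysis did, and allow for the detector's acceptance.

Results on slow-electron scattering vary between laboratories, so she should compare the prediction with her own currents at several thicknesses. Substituting liquid data would have no justification here, since that treatment is not established for ice.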